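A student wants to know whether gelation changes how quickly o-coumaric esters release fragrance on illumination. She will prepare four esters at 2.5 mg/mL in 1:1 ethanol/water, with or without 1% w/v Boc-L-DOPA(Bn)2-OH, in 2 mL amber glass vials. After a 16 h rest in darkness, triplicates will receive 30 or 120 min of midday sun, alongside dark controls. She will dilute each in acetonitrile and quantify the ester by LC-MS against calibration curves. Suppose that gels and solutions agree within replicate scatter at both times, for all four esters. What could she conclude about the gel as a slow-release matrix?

She could conclude essentially nothing about slow release, because the samples probably agree through having barely reacted.

o-Coumaric esters release their fragrance alcohol when ultraviolet light, at roughly 300–380 nm, converts the E isomer to the Z isomer, which cyclizes to coumarin. Could the vials interfere? Their shape is shared by both groups, and modest dimming would also leave the comparison intact. Amber glass, however, is made to block these wavelengths and removes nearly all the useful light. With little reaction in the solution, there is little for the gel to slow.

Her dark controls provide the check: expect the sunlit samples to contain nearly as much ester as they do, even at 120 min. Agreement would be informative only if substantial, incomplete, light-dependent conversion had occurred.

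She should repeat the experiment in quartz or clear borosilicate vials, choosing times that give partial conversion in solution. Measuring coumarin or the freed alcohol as well would confirm that ester loss represents release.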